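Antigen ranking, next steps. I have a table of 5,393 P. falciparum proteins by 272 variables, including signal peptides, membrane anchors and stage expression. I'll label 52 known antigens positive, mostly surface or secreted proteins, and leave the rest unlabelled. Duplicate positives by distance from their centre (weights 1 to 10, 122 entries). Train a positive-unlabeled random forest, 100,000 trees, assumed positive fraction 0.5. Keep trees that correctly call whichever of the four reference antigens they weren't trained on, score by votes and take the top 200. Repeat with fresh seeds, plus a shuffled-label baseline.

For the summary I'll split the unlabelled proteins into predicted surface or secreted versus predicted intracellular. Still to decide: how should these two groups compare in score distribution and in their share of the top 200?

The 122 positive entries are still only 52 proteins, and some count ten times. Could the comparison depend on whether one particular antigen was labelled? At maximum weight, one protein supplies 10 of 122 entries, or about 8%, and the average one supplies about 2%. To reverse the comparison, that protein would have to carry most of the association with surface location or secretion. Here most of the positives share those features, so removing any one leaves dozens teaching the forest the same thing. It could move proteins that closely resemble it and swap candidates near rank 200, especially if it is one of the four references used to filter trees. It is very unlikely to change the ordering of two large groups.

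I therefore expect the predicted surface or secreted proteins to have a higher median score and a heavier upper tail. Signal peptides and membrane anchors are input variables, and they distinguish the positives from most of the proteome, so many trees will split on them. The distributions will overlap. Some intracellular proteins will score well through antigen-like stage expression, and some secreted proteins expressed at other stages will score poorly.

The surface or secreted group should also be clearly overrepresented in the top 200, probably making up a majority despite being a minority of the 5,341 unlabelled proteins. By chance, about 3.7% of each group would make the list. Fresh seeds should give nearly the same result with 100,000 trees, while the enrichment should largely disappear on average with shuffled labels.

For the summary, I'll plot both score distributions and report each group's share of the top 200 beside its share of the unlabelled set and the shuffled baseline. I'll describe the enrichment as the expected result of ranking proteins by their resemblance to known antigens.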